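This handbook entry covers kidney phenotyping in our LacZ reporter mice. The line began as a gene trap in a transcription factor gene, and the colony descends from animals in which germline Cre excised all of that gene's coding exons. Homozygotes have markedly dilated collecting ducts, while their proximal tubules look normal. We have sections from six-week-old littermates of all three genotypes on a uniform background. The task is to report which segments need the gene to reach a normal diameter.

Most people would first compare homozygotes with wild-type littermates, and that is correct here. An unaffected cell type is suspect when a trap leaves coding exons that splicing can join into a working message. This colony has lost all those exons, so it is already a germline deletion and needs no replacement.

1. Genotype each mouse for the excised allele, so that sections are assigned to the right group.
2. Identify segments with markers and measure diameters blind to genotype, because dilation can confuse identification and bias scoring.
3. Average each segment within each mouse, because tubules from one animal are not independent.
4. Keep heterozygotes separate, since one copy may be insufficient.
5. Estimate genotype effects with confidence intervals and compare them between segments, because a nonsignificant result alone does not show normality.
6. If the proximal interval excludes a meaningful change, report that the gene is dispensable for proximal tubule diameter at six weeks. Residual gene function cannot explain that result, because no coding sequence remains.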